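The fluorescent gelatin assay is designed to measure how much matrix cancer cells digest, by totalling the dark area in a glowing coating. Some treated cells also tear the coating, probably by pulling harder, although it withstands control cells. The tears inflate the apparent digestion and can conceal an inhibition.

The general difficulty is that a treatment may detach the very layer on which its effect is read. An untreated control cannot reveal damage that only the treatment causes.

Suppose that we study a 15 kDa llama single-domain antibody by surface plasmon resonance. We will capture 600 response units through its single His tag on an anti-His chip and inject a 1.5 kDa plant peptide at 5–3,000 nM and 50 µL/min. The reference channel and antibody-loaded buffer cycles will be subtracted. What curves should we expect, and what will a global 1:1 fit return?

The captured antibody stands in for the gelatin, the peptide for the treatment, and the buffer cycles for the control cells. A stable layer would give up to 60 units, decaying to zero. However, singly His-tagged Fabs can apparently be released by antigen binding, through an unknown mechanism, and blanks cannot correct the loss. If this smaller antibody behaves similarly, every 1% lost will subtract 6 units. Curves would peak early, decline and undershoot baseline, and the fit should exaggerate kd.

Test that suspicion by seeing whether these features grow with concentration, after excluding reference binding. If they do, abandon the global fit. Lost mass cannot be outlined like a tear in an image, so divide the data by time. Fit each association only before its downturn, and derive ka from the slope of observed rate against concentration. Fit dissociation separately with an offset free to drop below zero. Calculate KD = kd/ka, and check that it holds without the highest concentration.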